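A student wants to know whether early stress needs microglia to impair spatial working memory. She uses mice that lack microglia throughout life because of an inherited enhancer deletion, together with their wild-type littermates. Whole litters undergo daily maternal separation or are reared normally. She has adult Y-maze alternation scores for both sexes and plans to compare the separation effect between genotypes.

**1. The usual approach reads a stress deficit that disappears without microglia as evidence of their involvement. When is that flawed?**

It can mislead when newborns are depleted with injected liposomes. Controls then receive anesthesia, a needle and empty particles that microglia engulf. Their deficit might need both stress and this additional challenge. Excluding that possibility takes saline and uninjected animals in each rearing condition.

**2. Does this student need those groups?**

She does not. Her mice lack microglia by inheritance, and none receives a vehicle or injection. The wild-type animals show what separation does on its own, so her planned comparison is appropriate.

**3. How should she proceed?**

For each genotype and sex, she takes mean alternation after separation minus mean alternation after normal rearing. She then estimates the difference between the genotypes' effects, with a confidence interval that accounts for litter. A clearly smaller deficit in mutants supports a microglial role, provided normally reared mutants perform well enough for a decline to be visible.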